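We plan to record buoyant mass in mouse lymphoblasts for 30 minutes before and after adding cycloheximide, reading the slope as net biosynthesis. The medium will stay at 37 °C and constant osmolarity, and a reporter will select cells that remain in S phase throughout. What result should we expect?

You are letting an all-inclusive signal represent one process, which overstates it whenever something else contributes. An antibody blot for DNA:RNA hybrids, for instance, reads high when double-stranded RNA is present as well.

For mass slopes, the known trouble comes at mitotic entry. Cells swell, possibly taking up ions, and the slope can climb for that reason even while protein synthesis increases. But this requires a cell to enter mitosis during the measurement. Yours stay in S phase, so neither window contains it.

Expect the slope to fall substantially as translation stops, though not necessarily to zero, since cells make other things too. Fit each window, divide by its mean mass, and compare with vehicle-treated cells as usual.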